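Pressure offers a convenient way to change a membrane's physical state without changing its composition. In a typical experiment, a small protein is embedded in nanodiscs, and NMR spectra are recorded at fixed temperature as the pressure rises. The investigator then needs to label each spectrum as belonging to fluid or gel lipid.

Lipid signals weaken when compression packs the chains into a gel. An embedded protein hinders this packing, and simulations suggest that its two nearest lipid shells remain disordered even afterward. Protein-free diagrams can therefore predict gelation much too early. In 10 nm DMPC discs at 25–35 °C, add about 600–650 bar to the empty-disc midpoint, or equivalently subtract 10 °C from the melting temperature, before choosing conditions. This correction is not established for other systems, so take the final labels from the sigmoidal drop in the loaded sample's own acyl-chain intensity.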